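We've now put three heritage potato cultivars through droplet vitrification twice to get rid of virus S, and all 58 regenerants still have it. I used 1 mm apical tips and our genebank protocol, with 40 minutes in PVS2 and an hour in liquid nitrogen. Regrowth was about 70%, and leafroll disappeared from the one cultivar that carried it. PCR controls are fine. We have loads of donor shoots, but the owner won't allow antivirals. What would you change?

I'd add thermotherapy to the donor shoots, and give a separate, unheated batch much longer in PVS2. Leafroll is confined to the phloem, so freezing removes it readily, whereas virus S can reach the cells near the dome that survive. Your 70% regrowth suggests the protocol is preserving plenty of tissue, infected cells included. Heat should push the virus back from that zone.

Grow well-rooted shoots, about two weeks from subculture, at 36 to 38°C for a 16-hour day and 30 to 32°C at night. Harvest batches at four and six weeks, or earlier if a cultivar starts failing. Excise immediately, because the virus recovers as shoots cool, and skip any cold hardening. Check the temperature inside a vessel, use deep medium against drying, and start with twice the shoots you need.

Cut these tips smaller, about 0.5 mm with one or two leaf primordia, so less infected tissue can survive. Small, heated tips are more fragile, so first compare 20, 30, 40 and 60 minutes in PVS2 on spare shoots, choosing the longest they tolerate. Longer in liquid nitrogen won't help, since the killing happens during cooling and warming.

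For each cultivar and heating time, freeze about 30 tips and culture another 20 as unfrozen meristems of 0.2 to 0.3 mm. Heat plus meristem culture is an established route for virus S, so this gives you a backup and shows whether freezing is worth keeping. Accept regrowth of 10 to 30%, as you only need a few clean lines.

For unheated 1 mm tips, pilot 120, 135 and 150 minutes in PVS2 at 22°C, then freeze. Choose the time at which only 3 to 5% form organised shoots. That stress plus freezing may kill the last infected cells, while shorter or moderately longer exposures are unlikely to. This route is less certain and clean plants are rare, so freeze at least 200 tips per cultivar and test every regenerant.

Keep each regenerant as a numbered line and screen by RT-PCR once it has several leaves. Retest negatives after about three months in an insect-proof house and again in plants grown from their tubers, because heat can suppress the virus temporarily. Sterilise tools between lines, as it spreads easily in sap.

If everything stays positive, put the regenerants with the least virus straight through another round of heat and meristem culture, keeping untreated stocks throughout.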